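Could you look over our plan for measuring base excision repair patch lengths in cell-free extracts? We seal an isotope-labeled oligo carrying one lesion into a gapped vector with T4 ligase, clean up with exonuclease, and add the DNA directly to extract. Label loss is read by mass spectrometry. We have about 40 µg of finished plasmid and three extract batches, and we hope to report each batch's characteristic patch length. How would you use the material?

Spend it on comparing two topologies. Your ligated vector is relaxed, which can make patches look far shorter than the extract is capable of producing, however well the batches agree.

Supercoil 20 µg with gyrase and ATP (about three hours, 37°C) and mock-treat the other 20 µg. Phenol-extract, precipitate, and confirm the difference on a chloroquine gel. Assay both forms together in every batch, reporting them separately.

The effect appears large in frog egg extract and modest in human extract, but it has had little testing, so measure it in yours.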